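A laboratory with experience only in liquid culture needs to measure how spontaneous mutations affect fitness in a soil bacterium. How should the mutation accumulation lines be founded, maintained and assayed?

Run the lines on agar, passing each through one randomly chosen colony per transfer, and save your liquid culture skills for the fitness assays. Single-cell bottlenecks let all but severely harmful mutations accumulate, whereas ordinary liquid transfers select for faster growers. Some selection remains as each colony grows, so expect beneficial mutations to be somewhat over-represented and harmful ones under-represented.

Spend a week practicing streaking, and find a medium that gives distinct colonies in one or two days, such as tryptic soy agar or R2A at 25 to 30°C. Check under the microscope that cells separate well. Then grow one colony, freeze several ancestor vials in 20% glycerol at -80°C, and found about 50 lines from that culture.

Transfer at a fixed interval, always taking the isolated colony nearest a mark made beforehand, however small it is. Lift the whole colony, vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, and streak from that. Always picking from one region can bias fitness, since the edge probably favors fast growth and the starved center stress survival. Refrigerate the previous plate as a backup, record any losses, and freeze all lines every ten transfers. Aim for 50 to 100 transfers. Periodically plate dilutions of the suspension to count viable cells per colony, since log2 of that count estimates generations per transfer, usually 20 to 28. Expect only a handful of mutations per line. A mismatch repair knockout gives many more, but alters the spectrum.

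To measure fitness, revive the lines and ancestor together, give them identical precultures, and run randomized growth curves on at least three days, with several independent ancestor cultures per plate. Competition against a marked ancestor is better for effects near 1%, provided you measure the marker's cost. Sequence the ancestor and final lines at 50-fold coverage or so, which also exposes cross-contamination. Dividing the mean fitness change by the mean mutation count gives the average effect per accumulated mutation. Without sequencing, the Bateman-Mukai method gives rough bounds from the mean decline and the variance among lines.

If the organism will not form discrete colonies, use limiting dilution in liquid. Aim for growth in about one well in ten, so that roughly 95% of positive wells start from one cell, and choose among them at random.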